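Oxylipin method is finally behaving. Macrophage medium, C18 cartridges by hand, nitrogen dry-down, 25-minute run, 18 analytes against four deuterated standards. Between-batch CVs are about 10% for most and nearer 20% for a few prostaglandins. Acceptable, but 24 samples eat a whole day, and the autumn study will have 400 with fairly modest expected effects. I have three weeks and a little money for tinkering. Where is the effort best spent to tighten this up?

I would spend the money on matched deuterated standards for the troublesome prostaglandins. With four standards covering 18 analytes, the likeliest reason for those 20% CVs is that their surrogates don't track their recovery or ion suppression. Add the mix as early as possible, ideally at harvest, and prioritize your primary endpoints.

If those compounds already have matched standards, look at stability and signal. PGD2 degrades in medium, especially with serum, and PGE2 does so more slowly. Collect on ice, spin out the cells, and freeze single-use aliquots at −80 °C after a fixed interval. Acidify just before loading, evaporate at no more than 30 °C, and add a few microliters of 30% glycerol in methanol to the collection tubes so they never dry completely. Check that PGE2 and PGD2 are resolved. If the noisy peaks are simply near the quantitation limit, extract more medium or reconstitute in less.

Use the first week to locate the variation. Compare six injections of one pooled extract with six separate extractions of the same medium, then repeat on another day. Scatter among injections points to signal or integration, extra scatter among extractions to preparation, and a shift between days to calibration or storage.

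In week two, try 96-well polymeric SPE, typically 30 mg per well, on a borrowed manifold, provided you can also dry down a plate. That turns 17 or more extraction days into five or six plates. Each plate takes 40 hours to inject, so check 48-hour stability in the cooled autosampler. If plates don't match your cartridges, keep the cartridges. I would leave the gradient alone.

Spend week three running three mock batches, then lock the method. Freeze enough pooled QC for one every ten samples throughout the study. Above all, keep each donor's or experiment's treatments and controls in the same batch, in randomized order. Batch shifts then largely cancel from your comparisons, which protects modest effects at no cost.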